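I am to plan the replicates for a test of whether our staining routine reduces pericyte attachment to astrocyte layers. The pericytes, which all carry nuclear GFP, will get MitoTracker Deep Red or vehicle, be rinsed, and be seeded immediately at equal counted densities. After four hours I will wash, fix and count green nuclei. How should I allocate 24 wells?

Unequal harvests would be most people's worry, but counting before seeding takes care of that.

What catches my eye is a loaded compartment sharing liquid with unloaded ones. Small molecules can cross over and give neighbours undeserved credit. In liposome selections, inactive genes get copied beside active ones, probably because a needed nucleotide seeps between vesicles. My pericytes may well stain the astrocytes, and for a mitochondrial transfer assay I would rest them a day in dye-free medium.

But wandering dye can only fool me if I score it. I am counting GFP nuclei, and a far-red astrocyte adds nothing to that count.

I'll keep the same-day schedule and use four independent preparations, each with three stained and three vehicle wells, comparing the paired means.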